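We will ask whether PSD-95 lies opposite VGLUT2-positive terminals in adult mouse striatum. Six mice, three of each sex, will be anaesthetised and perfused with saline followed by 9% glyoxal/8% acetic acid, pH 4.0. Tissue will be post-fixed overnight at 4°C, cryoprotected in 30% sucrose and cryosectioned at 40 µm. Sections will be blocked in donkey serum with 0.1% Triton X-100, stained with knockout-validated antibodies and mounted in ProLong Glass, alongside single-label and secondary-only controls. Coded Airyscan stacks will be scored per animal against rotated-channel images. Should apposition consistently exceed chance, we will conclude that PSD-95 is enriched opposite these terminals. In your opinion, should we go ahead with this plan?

Consider what a synapse goes through as the perfusion starts. It has a brief saline flush, then meets acidic fixative. A long period without oxygen could reshape the postsynaptic density, but an ordinary flush is unlikely to move an anchored scaffold to a different terminal. The pH looks harsh, yet glyoxal fixes well under acidic conditions, and overnight post-fixation stabilises the tissue before sucrose and freezing. We have no fluorescent protein to lose to the acid.

Next an antibody has to reach PSD-95 inside a tightly packed protein mesh. Formaldehyde can mask it there, whereas glyoxal tends to leave such epitopes more accessible, so adding protease or heat retrieval would risk damage for little gain. Triton helps antibodies enter the section. Labelling may still fade towards the middle of 40 µm, but rotation within the imaging plane preserves that depth profile in the comparison. Knockout validation, single labels and secondary-only sections address off-target binding, bleed-through and background.

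At the microscope, Airyscan cannot resolve the cleft, but it can locate neighbouring presynaptic and postsynaptic puncta, and ProLong Glass limits optical mismatch with depth. Any shrinkage during curing affects the real and rotated images alike. Striatum is crowded with PSD-95, including that facing VGLUT1 terminals, so accidental neighbours will be common. Rotation preserves that density while breaking true pairings. It also misaligns the gaps left by cell bodies and fibre bundles, which could flatter a marginal excess, but in small, high-magnification fields of neuropil this should be modest beside true synaptic pairing. Our conclusion also claims only enrichment, without requiring every pair to be a functioning synapse.

I would go ahead as planned. The preparation should preserve the arrangement we want to measure, and the remaining risks look small. If apposition consistently exceeds the rotated baseline across animals, I would be fairly confident that PSD-95 is enriched opposite VGLUT2-positive terminals.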